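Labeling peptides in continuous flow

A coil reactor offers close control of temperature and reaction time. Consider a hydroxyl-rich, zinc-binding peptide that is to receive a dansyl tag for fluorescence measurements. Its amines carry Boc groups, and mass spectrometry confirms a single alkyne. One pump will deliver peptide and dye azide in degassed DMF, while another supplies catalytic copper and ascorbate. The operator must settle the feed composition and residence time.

Conventional practice trusts amine protection to keep copper available, yet the remaining hydroxyls and amides may sequester it and prevent coupling altogether. Any known affinity for transition metals therefore calls for a ligand at the outset.

Premix copper(I) iodide with 2,2′-bipyridine, provisionally at 0.2 equivalents each, and use 0.4 equivalents of ascorbate and two of azide. Ensure that the feeds are free of solids. Because findings are sparse and inconsistent, first compare small portions with and without ligand by LC-MS. Optimize residence time only after the conjugate's mass appears.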